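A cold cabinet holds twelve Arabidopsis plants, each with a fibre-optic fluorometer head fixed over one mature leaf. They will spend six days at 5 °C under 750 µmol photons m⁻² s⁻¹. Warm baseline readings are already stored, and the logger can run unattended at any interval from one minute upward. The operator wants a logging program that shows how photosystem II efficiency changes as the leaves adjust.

Start from how one value arises. Efficiency is ΦPSII = (Fm′ − F′)/Fm′, where F′ is steady fluorescence and Fm′ is the maximum during a saturating pulse. Every logged point therefore costs the same patch of leaf one pulse.

Counting photons makes this look harmless. A 0.8-second pulse of 6,000 µmol m⁻² s⁻¹ every 15 minutes adds 4,800/(750 × 900), or about 0.7%, to the light. But that argument assumes harm is proportional to dose. A pulse floods the electron carriers, and cold slows both carbon fixation and repair, so damage may build up. Pulsing chilled leaves more often than hourly can depress ΦPSII substantially, imitating cold injury.

It follows that the leaf's tolerance must set the program. Log every 60 minutes in the light, with one predawn Fv/Fm reading. Keep any daytime dark relaxation near two minutes, since longer darkness can also cause stress.

The threshold is thinly supported and the mechanism unproven. Compare daily Fv/Fm with neighbouring plants probed only before dawn, and lengthen the interval if the logged leaves fall behind.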